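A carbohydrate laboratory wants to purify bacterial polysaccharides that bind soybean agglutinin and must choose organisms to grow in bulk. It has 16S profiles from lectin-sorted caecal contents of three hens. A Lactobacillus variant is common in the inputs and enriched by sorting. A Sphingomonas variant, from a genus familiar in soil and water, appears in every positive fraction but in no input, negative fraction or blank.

1. Can enrichment scores decide between them?

No. The Sphingomonas has no measured input abundance, so a pseudocount would set its score. List it separately, unscored.

2. Should its usual habitat exclude it?

No. Recurrence with clean controls suggests that sorting concentrated rare cells. Even if they never lived in a hen, they could supply the desired polysaccharide.

3. What should determine which organism is scaled up?

Grow pure cultures matching both variants, measure lectin staining by flow cytometry, and advance those whose signal falls with competing GalNAc.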